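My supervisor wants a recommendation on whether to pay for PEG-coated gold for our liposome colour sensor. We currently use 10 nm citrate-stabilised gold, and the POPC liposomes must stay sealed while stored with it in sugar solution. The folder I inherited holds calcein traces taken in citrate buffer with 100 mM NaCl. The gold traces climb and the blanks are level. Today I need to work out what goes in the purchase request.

The purchase only makes sense if our present gold causes leakage under the conditions we use. These traces come from saline, where citrate gold can release dye that it would leave enclosed in low salt. The level blanks tell me only that salt is insufficient by itself.

Before ordering, I will split one liposome batch four ways: sucrose, sucrose with gold, NaCl, and NaCl with gold. Both media will share buffer and pH and match the measured internal osmolarity, and I will fix the gold-to-lipid ratio. After recording time courses and lysing with Triton, I will calculate percentage release as 100 × (F − Fblank)/(FTriton − Fblank), taking each blank from the corresponding medium.

If only saline gives release, the old traces do not justify a new coating for storage, and I will confirm retention over our actual storage time. Salty test samples could still be a problem. If both media give release, a replacement is worth exploring, though PEG-coated gold would need the same four conditions before I recommended it.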